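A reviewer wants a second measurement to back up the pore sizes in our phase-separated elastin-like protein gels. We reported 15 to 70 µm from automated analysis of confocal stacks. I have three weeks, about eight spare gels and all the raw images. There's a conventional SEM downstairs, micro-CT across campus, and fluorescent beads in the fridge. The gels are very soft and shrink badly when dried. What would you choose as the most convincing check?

I'd image the pore liquid in hydrated gels, which gives you an independent label without shrinkage. Soak three or four gels overnight in about 1 mg/mL of 500 kDa fluorescent dextran, spectrally distinct from your protein label, and compare pore sizes from both channels. Pilot one first. Your beads could substitute if they are 0.2 µm or smaller, don't stick and can reach the pores.

Alongside that, have a blinded colleague measure about 100 pores per condition in the raw stacks, using the same size definition. This tests the algorithm and still works if the tracer won't enter. Have them measure wall to wall, ignoring any protein droplets inside pores, since these can make distance-based sizes too small in both channels.

Try micro-CT only if the reviewer insists on another instrument, since wet gels need contrast staining that can shrink them. Skip SEM, explaining that drying would distort the pores.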